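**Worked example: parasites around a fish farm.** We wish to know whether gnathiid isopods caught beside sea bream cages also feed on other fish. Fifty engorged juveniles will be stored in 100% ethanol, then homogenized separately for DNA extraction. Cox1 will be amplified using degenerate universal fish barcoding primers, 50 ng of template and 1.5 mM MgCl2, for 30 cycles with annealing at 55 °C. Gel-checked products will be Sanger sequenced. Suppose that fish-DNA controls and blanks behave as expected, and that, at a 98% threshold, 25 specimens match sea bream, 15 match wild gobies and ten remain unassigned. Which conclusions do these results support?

An engorged juvenile carries its latest blood meal, so a fish sequence recovered from it identifies a recent host. The clean blanks argue against laboratory contamination, and a 98% cox1 match readily separates gobies from sea bream.

Each homogenate also contains plenty of isopod DNA, which degenerate primers might amplify. Could that have produced the goby assignments? Crustacean and fish cox1 differ by very roughly 20% or more, so an isopod sequence could not pass the threshold. Co-amplification would give a mixed trace or a non-fish sequence, placing that specimen among the unassigned. It might explain some of those ten, as might digested meals or missing reference sequences, but it leaves the 40 identifications intact.

Of the identified meals, 25 of 40 (62.5%) came from sea bream and 15 of 40 (37.5%) from gobies. Whatever the remaining ten ate, at least 30% of the whole sample had fed on wild fish. The results therefore show that gnathiids beside these cages feed on wild gobies as well as sea bream.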